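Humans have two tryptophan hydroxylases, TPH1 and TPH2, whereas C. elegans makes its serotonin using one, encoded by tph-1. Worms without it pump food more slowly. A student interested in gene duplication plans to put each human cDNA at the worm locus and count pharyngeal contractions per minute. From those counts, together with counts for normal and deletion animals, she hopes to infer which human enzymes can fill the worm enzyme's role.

Build both alleles as native promoter, GFP::T2A, human cDNA and unc-54 3′ UTR, and leave the downstream selection cassette in place. The reason follows from how a pumping rate arises.

The rate depends on total enzyme activity, which is roughly the amount of protein multiplied by the activity of each molecule in the worm. A null-like rate therefore appears if either factor is too small. The question concerns the second factor, but sequencing and RT-PCR do not establish the first. It follows that a transcribed cDNA between the native promoter and native 3′ UTR could fail while encoding a perfectly usable enzyme.

PTEN at daf-18 can fail in that simple arrangement yet rescue in the one above. Low protein is only the presumed cause, and other genes are untested, so transfer every element and verify it.

Measure the humanized mean minus the matched null mean, with wild type alongside. A difference well above plate variation supports substitution. Otherwise, try array overexpression in serotonin neurons before concluding anything. Avoid this layout if native 3′ UTR control is essential.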